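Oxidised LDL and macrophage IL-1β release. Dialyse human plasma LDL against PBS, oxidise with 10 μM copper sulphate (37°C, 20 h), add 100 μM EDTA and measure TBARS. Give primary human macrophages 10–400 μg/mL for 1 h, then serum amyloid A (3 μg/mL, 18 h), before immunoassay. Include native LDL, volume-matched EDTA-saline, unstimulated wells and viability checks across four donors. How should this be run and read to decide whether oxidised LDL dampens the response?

A macrophage first meets oxidised lipoprotein along with residual copper and EDTA. Even at a generous 40% carryover, roughly 4 μM copper arrives chelated by 40 μM EDTA, too little chelator to deplete the medium's calcium and magnesium. Neither is likely to explain substantial suppression.

During the first hour, the cell starts taking up particles. Serum amyloid A then induces pro-IL-1β and triggers its processing over the following hours, while lipid loading continues. By hour 19, the highest doses could have injured the cell, either curtailing synthesis or spilling precursor. However, a small loss of viability could not explain a halving of release, and the dose range and viability checks should expose serious injury.

The cell may also encounter less free serum amyloid A because lipoproteins bind it. That would still be real dampening, and native LDL shows how much depends on oxidation.

The plan can run as written, with matched volumes, constant serum conditions, raised TBARS confirmed and viability measured at harvest. Each donor's release should be compared with serum amyloid A plus EDTA-saline. A consistent, dose-dependent fall at doses that preserve viability shows dampening, and a greater fall than with native LDL implicates oxidation, without identifying which step is inhibited.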